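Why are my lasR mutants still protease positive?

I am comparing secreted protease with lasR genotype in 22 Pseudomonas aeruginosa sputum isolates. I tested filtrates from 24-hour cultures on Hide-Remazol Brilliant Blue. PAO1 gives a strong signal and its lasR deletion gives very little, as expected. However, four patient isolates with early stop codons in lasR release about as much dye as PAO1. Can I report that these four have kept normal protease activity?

Readings like these can arise because hide powder measures bulk proteolysis, which in some backgrounds stays high after LasR is lost. Success with PAO1 does not validate it for patient isolates.

Retest density-matched filtrates on both skim milk agar and Elastin-Congo Red, setting cutoffs between parent and lasR mutant controls, preferably including clinical pairs. If both activities are low, report reduced protease regardless of the hide signal. Report intact activity only if both are retained, and repeat split results. How often hide powder misleads is uncertain, so retest all 22.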